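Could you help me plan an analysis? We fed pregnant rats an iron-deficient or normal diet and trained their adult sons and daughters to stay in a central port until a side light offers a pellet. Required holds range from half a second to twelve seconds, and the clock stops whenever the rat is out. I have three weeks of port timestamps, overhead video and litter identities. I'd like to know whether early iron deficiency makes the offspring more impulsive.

Build the analysis around two outcomes. Early pellet-port visits alone can understate a deficit, because rats abandon premature responses several times more often than they finish them.

1. Extract every departure before the light. Count prompt returns with no pellet-port visit as premature initiations, and early pellet-port entries as false alarms. Give both equal standing in your paper.

2. While blind to diet, inspect departure durations and set limits for sensor noise and disengagement. Use your video to confirm that real, brief withdrawals survive.

3. Remove correction trials, then divide each rat's counts by its remaining trials. Keep repeated events within a trial.

4. Fix a split now, perhaps at four seconds, and plot both rates against scheduled hold. Differences may emerge only during long waits.

5. Model diet, hold category and their interaction, including sex, litter and repeated measures. Check extreme animals, completed trials and mean reaction times.

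Your unpenalized hold suits this approach. Initiations could also reflect hyperactivity, so add an independent activity test if you need to separate those explanations.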